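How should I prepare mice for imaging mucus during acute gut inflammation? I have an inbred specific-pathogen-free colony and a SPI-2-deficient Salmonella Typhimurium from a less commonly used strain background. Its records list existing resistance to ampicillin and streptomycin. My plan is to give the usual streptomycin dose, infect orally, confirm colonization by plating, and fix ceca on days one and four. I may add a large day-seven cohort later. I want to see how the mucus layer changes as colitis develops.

The most useful change is to start with ampicillin. In mice with a normal microbiota, streptomycin can leave a SPI-2 mutant abundant in a nearly uninflamed gut, even with its SPI-1 invasion system intact. Your plates would look fine, and you could wrongly conclude that early colitis hardly alters mucus.

With SPI-2-deficient SL1344, ampicillin gives about two orders of magnitude more fecal lipocalin-2 on day one. It also produces stronger cecal pathology and keeps colonization steadier through day four. For your background and colony, treat that advantage as an expectation to confirm with the following steps.

1. Check that your stock grows on ampicillin, as its records say. Drug lingering in the gut might suppress a sensitive strain.

2. Give each mouse 20 mg ampicillin sodium salt, dissolved in 50 µL sterile water, once by oral gavage. Give uninfected imaging controls the same dose, so that the antibiotic is not a difference between groups. Use littermates if you ever compare mouse genotypes.

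3. Take feces immediately before infection to establish baseline lipocalin-2.

4. Infect by gavage 24 hours after the antibiotic. A suitable inoculum is 5 × 10^7 CFU.

5. On day one, plate feces and assay lipocalin-2 again. The benchmarks are roughly 10^9 CFU/g and a rise from a low baseline to around 10,000 ng/g. Use 200 ng/g as a working boundary for inflammation, and look for values far above it.

6. Read each animal's images alongside those measurements. If counts are high and lipocalin-2 is low, examine the pretreatment before deciding that your strain spares the mucus.

Day seven lies beyond the four-day window you can reasonably plan around. Begin with ampicillin for the two early time points, follow lipocalin-2 in a few extra mice for the full week, and commit to the large cohort only if they stay inflamed.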